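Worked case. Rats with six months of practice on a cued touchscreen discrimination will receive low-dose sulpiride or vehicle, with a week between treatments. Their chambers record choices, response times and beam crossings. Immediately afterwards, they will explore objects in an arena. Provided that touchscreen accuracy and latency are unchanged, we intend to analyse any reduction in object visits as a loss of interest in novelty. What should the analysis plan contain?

Carryover is the familiar concern in such a design, but a week allows ample washout.

The weaker link is the use of a skilled, prompted behaviour to vouch for an unprompted one. The two need not be equally sensitive to dopamine blockade, probably because prolonged training makes an action resistant. Here the touchscreen response is the potentially protected behaviour, while visiting objects depends on spontaneous walking. A rat that simply moves less could pass the touchscreen check and then be described as incurious. This separation of activity from performance occurs in mice on progressive ratio. In rats on a discrimination task, it is a possibility to be tested.

The plan should treat locomotion as a separate outcome, since normal task latencies cannot establish that it is unaffected. Express chamber crossings per minute of session, and compare front and rear individually with each rat's vehicle values. Measure distance travelled in the arena too, because that test comes later and the pattern can change with delay. If activity falls throughout, report that fewer object visits cannot be attributed to interest alone, even with flawless touchscreen performance.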